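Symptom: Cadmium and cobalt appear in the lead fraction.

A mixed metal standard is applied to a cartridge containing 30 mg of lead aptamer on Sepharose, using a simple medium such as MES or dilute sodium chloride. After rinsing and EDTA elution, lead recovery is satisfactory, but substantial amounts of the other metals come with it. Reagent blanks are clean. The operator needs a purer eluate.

Most people first try a potassium-containing saline buffer to encourage quadruplex folding. This can clear cadmium and cobalt while lead still sticks to unrelated DNA, concealing the fault. Reducing salt also fails, because backbone and support bind divalent metals readily in dilute media.

Remedy: Suppress that background with 5 mM MgCl₂ alone at pH 6.0. Working at 4 °C, use 5 mL to condition, 1 mL to load and a full 5 mL to wash. Recheck sample pH after adding acidic standards. Recover lead with three 250 µL portions of room-temperature 1 mM EDTA, pH 6.0, each held for seven minutes.

Verification: Treat a poly-T cartridge identically, loading 30 ng of each metal, and analyse flow-through, wash and eluate. About four fifths of the lead should reach the aptamer eluate, against a tenth for the control. Cadmium and cobalt should fall below roughly 15%. If the control stays high, extend the wash and look for added buffers or salts, which can defeat selectivity even with magnesium present.

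Limits: Copper will remain. Other supports need their own medium screen.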